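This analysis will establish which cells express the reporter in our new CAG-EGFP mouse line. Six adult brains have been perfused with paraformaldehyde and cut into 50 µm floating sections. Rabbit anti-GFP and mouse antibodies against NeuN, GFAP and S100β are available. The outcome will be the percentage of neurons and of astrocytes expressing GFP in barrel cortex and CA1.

The usual first step would be to stain directly and accept bright neurons as proof that detection worked. However, expressing astrocytes can remain faint in fixed tissue, probably through epitope masking, so a broadly active transgene can look neuronal. We will therefore test heat retrieval before scoring any cell type as negative.

1. Adjacent sections from each mouse will enter heated and unheated arms, both including transgene-negative tissue.
2. Before blocking, the heated arm will spend 15 minutes at 80°C in 0.1 M Tris, pH 8.0, containing 50 mM glycine, followed by cooling and a phosphate buffer rinse.
3. Both arms will receive identical staining and confocal settings, with thresholds taken from each arm's negative tissue.
4. For each region, we will divide double-positive cells by all marker-positive cells, using S100β for cortical astrocytes because GFAP misses many.

We will report the heated counts if that fraction rises, negative tissue stays blank, and morphology and markers survive. Support for retrieval is only qualitative, so we will drop it if it adds nothing.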